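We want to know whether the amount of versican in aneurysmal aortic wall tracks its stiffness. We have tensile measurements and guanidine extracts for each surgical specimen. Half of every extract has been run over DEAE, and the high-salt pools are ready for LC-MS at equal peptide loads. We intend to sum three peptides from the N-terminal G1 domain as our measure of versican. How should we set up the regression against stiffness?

Use G1 measured in the unfractionated extract as the predictor. The reason follows from how the signal arises.

Suppose an extract holds protein mass M and N molecules containing your peptide. At a fixed load, signal is proportional to N/M. A column pool recovers a fraction f of those molecules and a fraction p of the protein, giving fN/(pM). With comparable instrument response,

pool signal / extract signal ≈ f/p.

High-salt elution selects molecules carrying glycosaminoglycans. In aneurysmal wall, proteases have separated much of the G1 from these chains, and the resulting fragments, including versikine, elute earlier. If a share c of G1 is chain-free and the remainder is recovered with yield r, then

G1 ratio ≈ r(1 − c)/p.

For illustration, r = 0.6, c = 0.9 and p = 0.15 give 0.4. Losing fragments outweighs removing background, which enriches proteoglycans only about threefold overall. Since c can differ between patients, a regression on pooled G1 would also confuse abundance with cleavage. C-terminal G3 tends to rise in the pool, so a whole-protein total can conceal the loss.

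1. Deglycosylate and trypsinise matched extracts and pools identically, and inject equal amounts.
2. Sum intensities in 50-residue bins and plot log2(pool/extract) along the domain map. Expect negative values across G1 and sparse coverage where chains attach.
3. Compare matched donors by repeated-measures ANOVA with Bonferroni correction.
4. Immunoblot the fractions. Versikine should favour the extract and early eluate, while large versican and decorin should favour the high-salt pool.
5. Regress stiffness on log G1 intensity from the extracts, calling it total extractable G1.
6. Analyse high-salt G3 separately, since it represents intact molecules and C-terminal fragments.

The evidence for this pattern is limited, especially for the G3 rise, so use your paired runs to establish how your three peptides behave.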